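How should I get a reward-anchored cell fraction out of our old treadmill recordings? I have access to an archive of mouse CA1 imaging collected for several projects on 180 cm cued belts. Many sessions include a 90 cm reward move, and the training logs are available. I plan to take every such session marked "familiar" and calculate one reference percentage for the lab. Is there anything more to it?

Filtering on "familiar" and averaging is the usual approach, but that label lumps an animal's first belt together with later ones. On at least one tactile treadmill, staying and reward-following fields are about equally common on the first belt. On the second, about half of retained fields follow the reward and hardly any stay, and matched training does not undo this. If your mice behave similarly, your percentage will depend on the archive's mix of sessions.

The picture is not uniform across labs. On another cued treadmill, most fields reportedly stay put after a reward move. Let your own recordings settle it:

1. Rebuild each mouse's history, including belt identity, belt order, laps per belt and earlier reward moves. Keep sessions of unknown order apart.
2. Use comparable blocks around each move, ideally 100 laps each. Score displacements of 0–15 cm as track-anchored, 16–74 cm as intermediate and 75–90 cm as reward-anchored.
3. Calculate all three fractions by mouse and belt order. Also list how many cells had no field in one block or both.
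4. Compare first with second belts, within animals where possible. Give most weight to second-belt sessions preceded by about as many fixed-reward laps as the first belt received. Those show whether a difference outlasts familiarisation, though the mice also have more total practice by then.
5. Look for mice that learned the belts in reverse order, and mice tested twice on their first belt. These help separate out cue differences and repeated testing. If the archive has none, state that you cannot separate them.

If the fractions agree, quote a common baseline for your rig. If well-trained second belts remain more reward-anchored, give the lab two reference values, labelled by belt order.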